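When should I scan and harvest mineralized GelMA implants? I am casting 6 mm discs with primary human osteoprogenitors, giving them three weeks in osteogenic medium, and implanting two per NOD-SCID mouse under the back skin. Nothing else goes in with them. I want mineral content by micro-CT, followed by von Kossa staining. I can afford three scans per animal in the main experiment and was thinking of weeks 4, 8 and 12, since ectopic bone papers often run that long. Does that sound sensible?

Scan at weeks 1, 2 and 3 instead, and harvest by week 3. Without an osteoinductive factor such as BMP-2, cultured mineral can disappear under the skin. Expect detectable mineral for about three weeks, not necessarily growing, and little or none from about week 5. Your schedule could miss it entirely.

1. Decide about BMP-2 first. Check whether the implants in those papers received it. If they did, their controls without BMP-2 are the time course that matches your protocol.

2. If you need lasting mineral, trabecular bone or marrow, add BMP-2 at implantation, and a late endpoint becomes reasonable. Otherwise, use the early schedule.

3. Help the discs show up early by supplementing the osteogenic medium with a supersaturated calcium and phosphate treatment for the first three days of induction. Scan before surgery to confirm visibility and record a baseline. A strong baseline does not predict persistence.

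4. Run a small pilot, scanning weekly through week 5 with one fixed threshold and a hydroxyapatite phantom. For every disc, calculate mineral content = mineralized volume × mean mineral density. Then calculate retention = current content ÷ that disc's baseline content.

5. Set the main endpoint before retention drops substantially, moving it ahead of week 3 if necessary. Confirm the mineral with your von Kossa staining on undecalcified sections.

6. If the mineral's origin matters, verify it separately. Supersaturated medium can precipitate mineral chemically, and host cells may contribute once BMP-2 is added.

Do not skip the pilot. The evidence for resorption is slim and gives no dependable peak week or Hounsfield value, and timing may shift with donor, gel and mineral load. This window also should not be applied to bone defects, dense ceramics or constructs that deliver growth factors.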